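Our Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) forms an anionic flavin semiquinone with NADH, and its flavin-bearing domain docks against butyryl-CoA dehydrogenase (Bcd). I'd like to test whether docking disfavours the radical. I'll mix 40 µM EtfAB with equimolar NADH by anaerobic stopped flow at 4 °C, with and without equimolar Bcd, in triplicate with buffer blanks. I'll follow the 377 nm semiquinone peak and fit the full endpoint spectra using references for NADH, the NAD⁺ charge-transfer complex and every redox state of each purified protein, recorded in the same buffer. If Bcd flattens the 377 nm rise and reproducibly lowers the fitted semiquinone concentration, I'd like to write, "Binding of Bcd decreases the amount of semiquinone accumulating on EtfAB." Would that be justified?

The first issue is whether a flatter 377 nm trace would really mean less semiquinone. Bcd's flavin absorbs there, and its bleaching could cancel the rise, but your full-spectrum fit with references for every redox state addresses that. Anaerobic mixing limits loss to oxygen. There is one state missing from your reference set, though, and it is the one you care about: semiquinone on EtfAB bound to Bcd. Would it give the same absorbance per molecule? A new protein surface beside the flavin could alter its spectrum, and your fit could only express that alteration as changed concentrations. Buffer blanks contain no complex, so they would not expose it.

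Reasoning takes me as far as that ambiguity. The rest comes from limited experimental evidence on these particular proteins, where binding tends to reduce the radical's absorbance even as Bcd increases its yield. Whether the optical change explains all of the flattening is unsettled, but a lower fitted value clearly need not mean less radical.

Your sentence would not be justified. I would base the comparison on EPR of matched frozen endpoints with and without Bcd, converting nonsaturated double integrals to concentrations with a spin standard and including resting protein to account for any existing signal. Alongside that, mix preformed semiquinone with Bcd in the stopped flow, adding no NADH. A prompt absorbance loss with an unchanged spin count would demonstrate the optical effect directly. Claim a decrease in semiquinone only if the reaction with Bcd actually contains fewer radicals.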